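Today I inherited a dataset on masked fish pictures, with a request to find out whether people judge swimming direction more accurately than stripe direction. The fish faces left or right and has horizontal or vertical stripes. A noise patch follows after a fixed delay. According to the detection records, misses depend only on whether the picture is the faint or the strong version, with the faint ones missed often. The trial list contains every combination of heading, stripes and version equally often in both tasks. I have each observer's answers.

The frequent misses make me pause. Unequal visibility can manufacture a task difference when the pictures that people miss tend to have the same correct answer. If the faint fish mostly had vertical stripes, I could score well by saying "vertical" whenever I saw nothing, and the pictures would need matching for detection before anyone compared tasks.

Does a miss tell me anything here? It tells me that the fish was probably faint. But misses depend only on version, and the faint versions are divided evenly between left and right, and between horizontal and vertical. Whatever I guess on those trials, I will be right half the time in either task. In the guessing gain, (c − 0.5)(b − a)/2, the categories' detection probabilities a and b are equal, so any response preference c yields zero.

I'll use the data as collected. I'll calculate each observer's accuracy in both tasks and report the mean paired difference with its confidence interval, also showing the faint and strong versions separately in case either sits at floor or ceiling.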